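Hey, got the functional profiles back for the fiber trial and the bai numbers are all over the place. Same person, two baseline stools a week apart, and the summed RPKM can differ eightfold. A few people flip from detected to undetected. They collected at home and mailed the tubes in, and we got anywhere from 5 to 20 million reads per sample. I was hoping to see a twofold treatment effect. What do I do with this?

Much of this is probably counting noise, and the trial may still be usable. The bai carriers are scarce, and the operon is only about 0.3% of their genome. At 10 million reads, a carrier at 0.01% abundance gives you about three bai reads, so eightfold swings and dropouts come easily. Real weekly variation and time in the mail probably add to it.

1. Look at the raw counts behind the RPKMs. If the big swings involve fewer than 10 to 20 reads, sampling is the main problem. If samples with hundreds of reads swing as much, look to biology or handling, and check that nonspecific genes aren't driving the sum. Plenty of baiA, baiB, baiCD, baiF or baiH reads with almost no baiE may mean you're counting homologs from nonproducers.
2. Compare baseline disagreement with shipping time and Enterobacteriaceae blooms, especially if the tubes had no preservative. Set one exclusion rule for badly affected samples before looking at treatment arms.
3. Get a more precise measurement. I'd run baiE or baiCD qPCR or digital PCR on the remaining DNA, using primers that cover uncultured carriers and normalizing to 16S. Try ten baseline pairs first. If they tighten up, run everything, and if they don't, deeper sequencing is unlikely to help either. Mapping your existing reads to whole genomes of known carriers is a free alternative that gives far more counts, though it only infers the operon.
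4. Analyze counts with a negative binomial mixed model, using log library size as an offset, a participant random effect and a treatment by time term. Keep both baselines and the zeros, and drop detected versus undetected as an outcome.
5. Use the baseline pairs to estimate power. If the standard deviation of their log2 differences is 2, detecting a twofold effect at 80% power takes about 64 people per parallel arm, or somewhat fewer with both baselines averaged.

If you fall well short, report bai as exploratory with a confidence interval. Fecal bile acids would test the function more directly, provided the collection tubes preserved them.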